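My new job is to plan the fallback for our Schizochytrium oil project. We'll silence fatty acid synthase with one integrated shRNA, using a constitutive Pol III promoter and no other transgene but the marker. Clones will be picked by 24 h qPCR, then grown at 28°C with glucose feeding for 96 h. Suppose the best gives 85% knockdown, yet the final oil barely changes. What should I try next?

We'd be choosing on an initial response and judging on a sustained one. Biological effects often wear off with exposure, even when the treatment looks active. Volunteers facing a second social stress test still report stress, but it can stop making them ruminate, possibly through familiarity. Only measuring rumination reveals that.

Here the reassuring sign is the promoter, and the unmeasured outcome is late mRNA. I could abandon a good target believing that it stayed 85% repressed while oil accumulated.

Silencing by shRNA does slacken as Schizochytrium cultures age, even with steady promoters. The missing amplifier, RNA-dependent RNA polymerase (RdRP), may be why. An added RdRP improves 96 h knockdown by about 20%, so my rough guess for harvest is 65–71%. Before changing targets, I'll run the same construct with and without fission yeast RdRP, three transformants each, measuring mRNA against the parent at 24, 60 and 96 h. If fading is limiting us, steadier repression should shift the oil too.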